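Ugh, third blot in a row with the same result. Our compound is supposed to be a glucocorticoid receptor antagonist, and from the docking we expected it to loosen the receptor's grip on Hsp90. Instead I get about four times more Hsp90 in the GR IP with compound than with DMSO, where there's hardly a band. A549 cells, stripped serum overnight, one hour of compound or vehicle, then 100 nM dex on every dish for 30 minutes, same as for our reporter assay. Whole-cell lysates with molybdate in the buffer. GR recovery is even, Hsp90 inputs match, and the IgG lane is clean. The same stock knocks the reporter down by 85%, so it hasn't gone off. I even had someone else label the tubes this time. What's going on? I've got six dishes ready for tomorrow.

Your blot is probably right, and it fits an antagonist. Every dish got dex, which releases GR from Hsp90, hence the faint DMSO band. A compound that blocks dex keeps GR on Hsp90, matching your reporter result. Testing the docking prediction needs dishes without dex.

Tomorrow, run vehicle, compound alone, dex alone and compound plus dex, using the last two dishes to duplicate the first pair. Keep the timing, solvent and molybdate constant.

I'd expect strong Hsp90 bands everywhere except dex alone. If compound alone falls below vehicle, it may loosen the complex after all, though molybdate could mask a subtle effect. If it rises above vehicle, that suggests stabilization.

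If they match, simple competition with dex is likeliest, and I'd confirm that with a ligand-binding assay.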